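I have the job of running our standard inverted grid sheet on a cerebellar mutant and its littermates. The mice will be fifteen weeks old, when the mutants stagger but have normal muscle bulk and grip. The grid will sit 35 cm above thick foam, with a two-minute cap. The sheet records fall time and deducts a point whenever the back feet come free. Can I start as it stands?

Injury is the obvious worry with staggering mice, but the foam and modest height take care of that.

What bothers me is the deduction, which assumes that every subject is trying to keep every contact. A subject with plenty in reserve probably needn't bother, while one near its limit must. A rule like that can punish the very ability it is meant to measure. My littermates will lose points for climbing about, the mutants will keep theirs by gripping, and fall times may sit near the cap for both. I could end up reporting that the mutation improves performance.

So the sheet needs changing. Freeing the hindlimbs while the forelimbs hold can be a sign of good motor function, and I will count it from coded videos with no deduction. Only clear missed grasps and slips straight into a fall will be errors. I will add pause number and duration, starting at a 1 s minimum to catch the mutants' brief halts. As this reading rests on one model, I will also check within each genotype whether mice that release more cross a beam more cleanly.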